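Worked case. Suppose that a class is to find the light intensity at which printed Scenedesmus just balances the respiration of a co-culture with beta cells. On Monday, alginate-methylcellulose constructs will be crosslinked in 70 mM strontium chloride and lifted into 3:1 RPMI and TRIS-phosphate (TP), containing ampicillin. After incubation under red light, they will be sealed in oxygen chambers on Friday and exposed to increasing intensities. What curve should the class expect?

Any prediction assumes that the cells prepared on one day are still working on another, so trace the liquids through which they pass. In this plan, a gelling solution is followed immediately by a medium that chiefly serves the other species. A culture can fail because of such a succession even though it could live in the final mixture, and its appearance at the start gives no warning.

The cells at risk here are the only oxygen producers. Living algae would give a curve that rises with light and, if there are enough of them, crosses zero. Friday's curve may instead stay flat and negative. Students would infer that the lamps were too weak or the algae too few, when the algae had been dying since Monday.

Direct transfer from strontium into RPMI-based medium can kill printed Scenedesmus over several days. The remedy is empirical, and its mechanism is unknown. After ten minutes of crosslinking, remove the bath, immediately submerge each construct in TP, and leave it for five minutes before changing to the blend. Use 0.75 g/L sodium nitrate in place of ammonium chloride in the TP, to protect the beta cells. Give each bench a timer, because thirty seconds saves little photosynthetic activity, while five minutes preserves nearly all of it.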